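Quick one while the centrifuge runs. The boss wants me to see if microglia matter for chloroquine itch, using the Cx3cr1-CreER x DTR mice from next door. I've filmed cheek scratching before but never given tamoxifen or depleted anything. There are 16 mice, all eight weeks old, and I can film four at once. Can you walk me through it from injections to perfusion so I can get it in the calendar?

Allow five and a half weeks, ideally with eight Cre-positive mice (heterozygous, carrying DTR) and eight Cre-negative littermates, all receiving both drugs. Confirm genotypes and protocol approval first.

1. Days 1 to 5: inject tamoxifen in corn oil, 75 mg/kg intraperitoneally, daily. Then wait four weeks for monocytes to turn over.
2. Days 33 to 35: inject diphtheria toxin, 1 µg intraperitoneally, daily (get handling training beforehand). Weigh daily, shave cheeks and habituate to the chambers.
3. Day 38: check locomotion, since sick mice scratch less. Inject chloroquine intradermally, 100 µg in 10 µl saline, and film for 30 minutes in four rounds with mixed genotypes. Score blind. The toxin also kills dorsal root ganglion macrophages, and the three-day gap lets them recover before microglia do.
4. Perfuse that day with PBS and 4% paraformaldehyde, before microglia rebound. Collect medulla and upper cervical cord for Iba1, since cheek afferents end there. Stain trigeminal ganglia and cheek skin too, as macrophage recovery is uncertain there and with this dosing.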